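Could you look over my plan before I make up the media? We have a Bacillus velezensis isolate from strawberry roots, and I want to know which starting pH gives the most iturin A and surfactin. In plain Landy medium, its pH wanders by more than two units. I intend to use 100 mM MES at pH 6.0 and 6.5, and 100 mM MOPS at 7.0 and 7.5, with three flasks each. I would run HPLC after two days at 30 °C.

A lipopeptide titer can depend on the buffer's identity as well as on pH. In B. subtilis, 100 mM MES can lower mycosubtilin, a relative of iturin A, roughly sixfold compared with MOPS. Your acidic flasks could therefore lose for the wrong reason.

Use MOPS alone throughout, at 100 mM (20.9 g/L free acid). Adjust each complete medium at 30 °C, filter-sterilize it, and include unbuffered controls. Avoid blending in MES, which could depress every flask. Accept a little extra drift, although pH 6.0 will be weakly buffered and needs a controlled reactor if it must hold.

Measure pH, biomass and both products every 12 hours for at least 72 hours, and longer if titers are climbing. Surfactin may arrive after your planned harvest, while iturin might peak and fall as mycosubtilin can. Choose pH and harvest time together, with the measured pH curves beside you.

The evidence against MES is narrow and may not extend to your species. To check, grow your isolate in each buffer from pH 6.5 and compare titers.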